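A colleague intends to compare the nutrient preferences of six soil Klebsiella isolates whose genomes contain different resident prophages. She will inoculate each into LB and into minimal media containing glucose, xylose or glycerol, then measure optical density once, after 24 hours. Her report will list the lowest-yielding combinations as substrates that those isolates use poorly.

A low final optical density can belong either to a culture that barely grew or to one that grew and then collapsed. The second pattern occurs in LB with some E. coli K-12 lysogens of the O104:H4 Stx2a phage, probably through induction. Whether these Klebsiella do anything similar is unknown, but it is worth looking.

She should record triplicate 24-hour curves in every medium, including prophage-free counterparts where available, and save exponential starter and final samples. For low-yield combinations, she should run qPCR for a gene from each prophage and a single-copy chromosomal gene. With ΔCt defined as phage Ct minus chromosomal Ct, the fold change in copy ratio is 2^(starter ΔCt − final ΔCt).

A falling curve with a thousands-fold increase suggests phage lysis. A fall with little increase calls for viable counts and microscopy to look for clumping or other death. A result in LB will not settle what happens on xylose.

The plan can proceed with these additions. She should pursue poor substrate use where yield is low, the curve never collapses, and the ratio stays flat or fails to follow the deficit across media.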